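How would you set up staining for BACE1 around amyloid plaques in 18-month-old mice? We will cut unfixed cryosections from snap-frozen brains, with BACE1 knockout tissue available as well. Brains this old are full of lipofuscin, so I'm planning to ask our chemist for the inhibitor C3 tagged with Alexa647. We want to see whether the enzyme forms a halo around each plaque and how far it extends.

An inhibitor stain depends on how tightly the whole conjugate binds, dye included. C3 is over a hundredfold more potent with Alexa488 or Alexa568 attached than with Alexa647, so the quietest channel comes with much the weakest probe. Alexa488-C3 stains native BACE1 in unfixed mouse brain. Going by hands-on experience, expect Alexa568-C3 to give less contrast and Alexa647-C3 no usable image. Ask your chemist for Alexa488.

Cut sections at 14 µm and block them in PBS with 5% BSA for 45 minutes at room temperature. Move to 4 °C, incubate for an hour with 250 nM Alexa488-C3 in HEPES-buffered saline at pH 7.4, and wash overnight, still at 4 °C, in that saline plus 5% BSA.

Deal with lipofuscin through controls. Leave one neighboring section unstained, pretreat another with 2 µM unlabeled C3, and stain knockout tissue in parallel. Image everything at the same settings. If fluorescence near plaques survives competition, lower the probe concentration and compare with the unstained neighbor. Measure the halo's width from the signal that unlabeled C3 removes.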